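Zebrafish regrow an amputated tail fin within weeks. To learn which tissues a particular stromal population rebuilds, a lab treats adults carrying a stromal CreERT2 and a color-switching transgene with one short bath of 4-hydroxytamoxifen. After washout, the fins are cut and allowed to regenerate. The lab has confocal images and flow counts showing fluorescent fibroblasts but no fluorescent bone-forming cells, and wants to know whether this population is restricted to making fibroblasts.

A cell in the regenerate is scored only if it descends from the targeted population, its ancestor recombined the reporter, and its fluorescence is detected. For any tissue, therefore, the expected labeled fraction is roughly L = c × r × d, where c is the true contribution, r is the recombination probability, and d is the detection probability.

A bright protein raises d but says nothing about r. In mice, even reporters sharing the Rosa26 locus can differ over tenfold after a pulse, with Wnt2-CreERT2 switching faint R26R-EYFP much more readily than brilliant mTmG. When r is small, a tissue with few founders often receives no labeled ones, although its neighbors shine. Since c does not depend on the reporter, trying another reporter tests whether r is responsible. The procedure follows from this.

1. To hold Cre activity steady, breed siblings carrying the same driver and either of two reporters, and treat them in one bath. Confirm that both reporters can be expressed in adult bone-forming cells.
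2. To compare r, measure switched cells divided by live cells by flow. Take the ratio between reporters within each of several clutches.
3. To remove differences between animals, repeat in fish carrying both reporters, if their signals can be separated. Use single-reporter fins for any antibody that recognizes both products.
4. To maximize d, amplify weak signals by immunostaining and search deep confocal stacks for small clusters. Compare composition as marker-positive labeled cells divided by all labeled cells.
5. To exclude false positives, verify new fates with independent markers, examine driver expression at treatment, and include vehicle-only fish.

Because r and d cannot exceed one, L estimates a floor for c. Without a sensitive second reporter, a bone contribution is undetected but remains possible. The mouse ranking rests on little evidence and supplies no correction factor for fish.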